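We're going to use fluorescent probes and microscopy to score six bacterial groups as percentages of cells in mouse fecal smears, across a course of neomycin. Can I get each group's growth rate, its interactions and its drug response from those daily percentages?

The standard log-ratio Lotka-Volterra fit assumes constant total load, which neomycin may upset. Large swings can erase its agreement with absolute-abundance growth rates while interactions and drug responses hold up, though the evidence amounts to one mouse antibiotic dataset.

Count cells per gram too, and fit both ways with ridge, expressing parameters against the same reference group. Keep only those that agree and withstand dropping mice and changing penalties. If counts divided by their mean have a variance of roughly 1 or more, leave log-ratio growth rates uninterpreted.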